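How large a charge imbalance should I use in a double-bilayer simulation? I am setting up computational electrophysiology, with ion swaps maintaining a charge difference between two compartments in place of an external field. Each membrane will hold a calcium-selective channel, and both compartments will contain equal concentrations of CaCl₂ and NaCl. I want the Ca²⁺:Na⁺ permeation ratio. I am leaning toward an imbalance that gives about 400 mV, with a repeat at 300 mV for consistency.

Choose an imbalance that gives about 100 mV first. Your ions feel a transmembrane voltage however you generate it, and a large one can abolish the preference you are after. Under an applied field, a charge-scaled CaV1 pore passes tens of calcium ions per sodium at 100 mV but about one per sodium at 200 mV, possibly because calcium becomes a poorer blocker. Your channel and setup could have a different limit, but agreement between 300 and 400 mV would not show that you are below it. Both runs might simply be unselective.

Obtain the actual voltage from the time-averaged electrostatic potential profile, and adjust the imbalance or membrane area to reach the target. Tally the two channels separately if they experience opposite polarities. Then run the mixture near 100 mV and at your preferred voltage until each ratio has an informative confidence interval. Quote the voltage with each, since neither is automatically the physiological ratio.

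Use the small imbalance for production unless the large one matches it within tight error bars.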